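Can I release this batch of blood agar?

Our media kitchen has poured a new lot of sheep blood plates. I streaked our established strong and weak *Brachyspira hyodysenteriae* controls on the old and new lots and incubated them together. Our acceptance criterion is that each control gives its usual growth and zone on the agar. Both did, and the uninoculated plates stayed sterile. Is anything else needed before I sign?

You can sign it off. Extra testing matters when a faint zone is used to declare an isolate weak in its overall haemolytic capacity, because some strains show strong activity only in denser broth cultures. Your criterion, however, is how established controls look on this agar, and you have observed exactly that. Their behaviour in broth at different densities has no bearing on the decision. Record the lot numbers, incubation conditions, growth, zones and sterility result, then release the batch under your normal procedure.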